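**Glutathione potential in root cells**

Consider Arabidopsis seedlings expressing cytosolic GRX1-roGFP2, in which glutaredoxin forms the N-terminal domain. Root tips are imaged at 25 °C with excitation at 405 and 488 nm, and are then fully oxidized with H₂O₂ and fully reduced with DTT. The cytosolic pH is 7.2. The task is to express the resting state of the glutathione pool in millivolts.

First convert the background-corrected 405/488 ratio R into the degree of oxidation:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Rox and Rred are the endpoint ratios in the roots, and k is the oxidized intensity divided by the reduced intensity at 488 nm. For OxD between roughly 0.1 and 0.9, the potential in mV is:

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

Any error in the midpoint E°′ passes directly into the answer, so it must belong to the exact construct. Borrowing −280 mV from free roGFP2 seems reasonable because catalysts leave equilibria unchanged. However, a covalently attached glutaredoxin makes a different protein, whose midpoint lies near −290 mV. An OxD of 0.20 in these roots thus corresponds to −320 mV, whereas the borrowed value gives −310 mV.

The shift rests on limited evidence, and its mechanism is unproven. It can be checked by titrating free and fused proteins together in DTT redox buffers at pH 7.0. Other linkers, partners or orientations require their own titrations. Always state the midpoint and pH alongside the result.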